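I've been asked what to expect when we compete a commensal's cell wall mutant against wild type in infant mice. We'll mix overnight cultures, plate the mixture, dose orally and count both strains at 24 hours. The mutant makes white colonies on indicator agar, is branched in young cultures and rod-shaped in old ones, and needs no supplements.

Unequal mixing is the obvious worry, but plating the input lets me correct for it. More interesting is a phenotype that depends on conditions before the measurement, since physiological states linger. A primate retina returned to darkness can respond more strongly than it first did, probably because of the light in between.

My lingering state would be that normal rod shape. The cells may meet bile before they divide again, so I wouldn't be surprised by a competitive index near one, even if the gene matters greatly.

Overnight inocula can shrink a fiftyfold defect to under twofold, though the evidence is too thin to forecast our number. I'll request a second arm with both strains exponential, matched for viable dose and checked under the microscope. Until we've compared log indices between arms, I'll label any result "stationary-phase inocula only" and won't call the gene dispensable.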